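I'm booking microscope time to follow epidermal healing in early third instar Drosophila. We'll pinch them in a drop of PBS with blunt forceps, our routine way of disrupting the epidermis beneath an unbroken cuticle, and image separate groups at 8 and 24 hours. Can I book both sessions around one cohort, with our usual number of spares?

Yes, once one possible source of losses is ruled out. Injuring a pressurized body can let its contents escape, and larvae of this age needled in PBS regularly expel gut and fat body. That would eat into your spares, and is the reason for doing punctures under mineral oil, followed by ten minutes on ice.

But organs need an opening to escape through, and your pinch leaves the cuticle closed. You therefore have no need for oil or for extra animals on that account. Pinch in PBS as usual, divide the cohort between two food vials, and book the sessions for 8 and 24 hours after wounding.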